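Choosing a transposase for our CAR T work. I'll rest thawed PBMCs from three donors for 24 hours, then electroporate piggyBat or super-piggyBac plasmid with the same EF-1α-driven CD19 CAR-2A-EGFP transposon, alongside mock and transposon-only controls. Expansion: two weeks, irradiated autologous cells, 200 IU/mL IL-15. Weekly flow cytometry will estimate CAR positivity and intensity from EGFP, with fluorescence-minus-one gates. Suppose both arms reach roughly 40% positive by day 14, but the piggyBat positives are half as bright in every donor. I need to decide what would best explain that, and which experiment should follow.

The best explanation is that piggyBat integrates fewer transposon copies per modified cell. Next, sort day-14 EGFP-positive cells from both arms and measure copy number by droplet digital PCR against a reference such as RPP30, using transposon-only cultures to gauge residual plasmid.

Percentage positive counts cells with at least one active copy, whereas brightness rises roughly with copy number. The promoter, cargo and donors are matched, and two weeks of expansion should have diluted out most plasmid expression.

Could EGFP be misrepresenting the CAR? The 2A design makes both from one transcript, and the cassette is identical in both arms. Differences in protein stability or trafficking should therefore be shared, with no reason for the transposase to alter them. Surface CAR need not be exactly halved, but EGFP is sound for ranking the arms.

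About half as many copies with piggyBat would support the explanation, and would mean the same yield of modified cells with fewer insertions. Equal copy numbers would point instead to lower expression per copy, probably reflecting integration sites.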